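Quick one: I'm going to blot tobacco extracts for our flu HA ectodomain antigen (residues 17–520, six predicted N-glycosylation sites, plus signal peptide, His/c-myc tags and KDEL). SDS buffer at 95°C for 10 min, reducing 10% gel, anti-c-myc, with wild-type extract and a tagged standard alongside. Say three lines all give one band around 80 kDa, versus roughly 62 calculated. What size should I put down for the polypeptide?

Your signal peptide sends the protein into the ER, where those six sites can be glycosylated, and KDEL should keep most of it there with high-mannose chains. Heating in SDS and reducing agent leaves those chains attached. Each weighs roughly 1.5 to 2 kDa and, because sugars bind SDS poorly, often adds roughly 2 to 3 kDa to the apparent size. Six could therefore shift the band by about 12 to 18 kDa, covering most or all of your gap. The tags and ordinary marker error could supply the rest.

An uncleaved signal peptide would add only about 2 kDa, and a dimer would run at 120 or more, so neither explains 80. Agreement among three lines is expected because they all process the protein alike. Your wild-type lane and tagged standard support the band's identity, but don't correct its migration.

Put down about 62 kDa for the polypeptide, labelled as calculated from sequence, and check whether that figure excludes the cleaved signal peptide. Report the band separately as an apparent mass of about 80 kDa, consistent with N-glycosylation. To confirm it, run denatured extract with and without Endo H, which should bring the band down to the low or mid 60s. If some resists, it may have escaped to the Golgi, and PNGase F won't necessarily finish the job because plant core α1,3-fucose blocks it.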